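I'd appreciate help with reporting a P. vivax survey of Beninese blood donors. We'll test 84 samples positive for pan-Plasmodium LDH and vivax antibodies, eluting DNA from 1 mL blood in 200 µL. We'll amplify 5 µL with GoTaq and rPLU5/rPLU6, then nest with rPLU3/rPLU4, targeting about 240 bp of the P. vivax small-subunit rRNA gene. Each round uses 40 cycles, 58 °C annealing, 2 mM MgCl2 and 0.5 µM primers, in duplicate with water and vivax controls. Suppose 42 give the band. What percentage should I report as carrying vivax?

I need to work out what a 240 bp band responds to. rPLU5 and rPLU6 recognise conserved Plasmodium small-subunit rRNA sequences, and so do rPLU3 and rPLU4. Both pairs are genus-specific. P. vivax gives this band, but so do P. falciparum, P. malariae and P. ovale, without any mispriming.

What would I see if none of these donors carried vivax? In Benin, asymptomatic falciparum infection is common, and selecting pan-LDH-positive samples enriches for it. It could readily account for all 42 bands. Vivax antibodies don't resolve this, since they can reflect past exposure or cross-reactivity. The vivax control would still amplify and the water would stay blank, so the run would look exactly as hoped.

Could human DNA give the band over 80 cycles? Stray products are possible, but reproducible bands of the right size in half the samples are much more likely to be Plasmodium. An uninfected blood control would check that smaller concern.

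I also notice that rPLU3/rPLU4 normally follows rPLU1/rPLU5. Its target lies outside the shorter rPLU5/rPLU6 product, so your second round would depend on carried-over genomic template and could miss light infections.

I wouldn't report any vivax percentage from these data. They support saying that Plasmodium DNA was detected in 50% (42/84) of these selected samples, species undetermined, and I expect most to be falciparum. To get a vivax figure, nest the rPLU5/rPLU6 products from all 84 with rVIV1/rVIV2, which gives about 120 bp. Include falciparum-only and uninfected human DNA controls, test for the other species in parallel, and sequence the vivax positives. Then report the confirmed number out of 84, stating that it describes LDH-positive, antibody-positive donors and cannot be applied to donors generally.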